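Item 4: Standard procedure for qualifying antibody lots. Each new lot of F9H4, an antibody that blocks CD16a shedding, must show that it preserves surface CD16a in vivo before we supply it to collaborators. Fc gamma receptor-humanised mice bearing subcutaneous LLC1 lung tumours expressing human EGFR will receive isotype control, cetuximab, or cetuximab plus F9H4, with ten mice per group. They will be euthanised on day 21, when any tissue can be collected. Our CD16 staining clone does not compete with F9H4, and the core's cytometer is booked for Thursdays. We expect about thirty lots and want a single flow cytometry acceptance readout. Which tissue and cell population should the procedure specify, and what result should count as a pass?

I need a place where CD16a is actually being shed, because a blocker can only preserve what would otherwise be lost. When an NK cell meets a cetuximab-coated tumour cell, its CD16a is engaged and can be cut off, but it can also be drawn inside the cell. Meanwhile, signals in the tumour may alter how much new receptor is made. My stain reports the sum of all this. Would blocking cleavage alone necessarily raise it? I cannot assume so, which makes the tumour a doubtful place to judge a lot.

Mechanism does not tell me where the loss is cleanly reversible; that had to be found by trying. In these mice, blood NK cells tend to lose CD16a with cetuximab and keep it when F9H4 is added. Tumour cells of the NK and macrophage lineages may instead show less with the combination, for reasons still unsettled. The evidence is narrow, and a three-arm run with a proven lot would confirm the blood response.

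I would specify CD16a on blood CD3-negative, NK1.1-positive cells. Pass a lot when it prevents the cetuximab-induced fall, leaving staining significantly above cetuximab alone. If cetuximab produces no fall against isotype, treat the run as invalid, since a good lot could otherwise fail.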